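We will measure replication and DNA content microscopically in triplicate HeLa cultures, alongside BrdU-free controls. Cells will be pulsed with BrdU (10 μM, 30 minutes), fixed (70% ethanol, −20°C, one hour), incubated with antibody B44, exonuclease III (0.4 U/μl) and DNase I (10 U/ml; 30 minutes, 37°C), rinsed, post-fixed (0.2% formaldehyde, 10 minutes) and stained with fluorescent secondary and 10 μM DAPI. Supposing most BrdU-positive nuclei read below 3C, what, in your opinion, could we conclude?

The tempting conclusion is that replicating cells are concentrated in early S phase. If that proved wrong despite clean controls, the likeliest source would be the digestion, because BrdU-free cultures establish antibody specificity without showing that DNA has been preserved.

DNase I nicks and fragments DNA, and exonuclease III removes one strand from those openings. Exposing BrdU therefore destroys some of the duplex that DAPI needs for bright fluorescence. Ethanol provides no crosslinks to retain fragments, and the formaldehyde arrives after digestion and rinsing. Appreciable loss is likely after 30 minutes with both enzymes. Against an undigested standard, a 25% loss would put virtually all of S phase below 3C. Calibrating against G1 nuclei on the same coverslip would cancel a uniform loss, but not differences between nuclei or preferential digestion of replicating chromatin. Even a 10% extra loss from labelled nuclei would move the fraction below 3C from roughly half to two-thirds.

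A slight majority below 3C is also unremarkable without any artefact, since growing populations contain more young cells than old ones.

The result would show that these cells were synthesising DNA, but would not establish early-S accumulation, and a large excess below 3C would more likely reflect DNA loss. Matched coverslips with and without nucleases should be compared for absolute DAPI intensity, peak widths and the G2-to-G1 ratio. Labelled nuclei falling below the G1 peak would be especially telling. If the profile is distorted, DNase I should be reduced, or the cells crosslinked with formaldehyde before digestion and the enzymes retitrated.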